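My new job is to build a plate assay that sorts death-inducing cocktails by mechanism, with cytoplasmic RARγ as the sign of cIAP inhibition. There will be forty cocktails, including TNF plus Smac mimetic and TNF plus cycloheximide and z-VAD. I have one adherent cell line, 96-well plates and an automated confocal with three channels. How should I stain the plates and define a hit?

The scheme takes one protein's change of address as the signature of one pathway, across many ways of killing a cell. But a nuclear protein may be picked out under one stimulus and let go with its neighbors under another. An assay that sees only that protein will put both events in the same bin.

I already have such a pair on my list. TNF plus Smac mimetic releases RARγ within two hours and spares RARα. The cycloheximide and z-VAD cocktail releases both, by an unknown route. Scoring RARγ alone would inflate my cIAP class, and I can't guess how many of the other thirty-eight would be misfiled. A death inhibitor wouldn't sort them out, since it could suppress either kind of release.

So RARα has to be imaged with every cocktail. My three channels will be DNA, RARγ and RARα, with both receptors immunostained and plates fixed at several times, including ones before rupture. After subtracting background, I'll divide each receptor's integrated cytoplasmic signal by its cytoplasmic plus nuclear signal. A hit will be a cocktail that pushes RARγ beyond the variation among untreated wells while RARα stays within it. Cocktails that move both get their own category, "not specific to RARγ". I'll confirm hits by fractionation, then test their ingredients singly and follow up with inhibitors and genetics before attaching the cIAP label.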